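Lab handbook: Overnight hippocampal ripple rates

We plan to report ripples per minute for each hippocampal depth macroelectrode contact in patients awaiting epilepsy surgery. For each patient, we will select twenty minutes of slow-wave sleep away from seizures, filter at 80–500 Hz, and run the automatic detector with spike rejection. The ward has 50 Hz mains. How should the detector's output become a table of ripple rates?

About a fifth of pooled detections in such recordings peak below 80 Hz, even with steep filtering, so measure before labeling.

1. Stockwell-transform one unfiltered second around each event, because filtering hides slower peaks. Read the spectrum at the filtered trace's Hilbert envelope maximum.

2. Locate the peak within 60–500 Hz. Starting at 80 Hz would miss every lower peak, while 60 Hz still avoids mains hum.

3. Find the trough between 40 Hz and the peak. Throughout the envelope's half-maximum width, require trough power below 0.8 times peak power, and peak power above half the nearest maximum below the trough. Reject peaks above 500 Hz. These rules screen spikes and artifacts, but slower oscillations survive.

4. Inspect about 50 accepted events per patient, since proportions may differ. If almost none peak below 80 Hz, keep the usual labels.

5. Otherwise, confirm slower events by several regular raw cycles longer than 12.5 ms, a low peak surviving baseline correction, and no distinct peak above 80 Hz. This protects ripples riding on slower activity.

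As a first approach, tabulate confirmed slower events separately as gamma.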